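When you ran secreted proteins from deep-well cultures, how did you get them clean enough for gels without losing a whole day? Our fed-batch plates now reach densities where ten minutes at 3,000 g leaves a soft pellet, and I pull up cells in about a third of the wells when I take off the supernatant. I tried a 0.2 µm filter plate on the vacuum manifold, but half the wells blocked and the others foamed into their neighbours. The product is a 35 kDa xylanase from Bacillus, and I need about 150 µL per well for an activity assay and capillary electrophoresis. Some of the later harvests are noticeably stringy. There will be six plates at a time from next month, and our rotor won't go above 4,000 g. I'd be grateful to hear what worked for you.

I have no bench experience of my own, but I would use a nuclease, a longer spin and a shallower draw. The stringiness is probably DNA from lysed cells, which both loosens pellets and blocks filters.

Add DNase I to about 20 µg/mL with 5 mM magnesium chloride, and shake for 15 minutes at 30 to 37 °C. Spin at 4,000 g for 20 minutes with gentle braking. Slowly draw 200 to 250 µL from a fixed height into a V-bottom plate, spin for another ten minutes, and take the top 150 µL. Six plates should take about two hours, depending on rotor capacity.

Try the nuclease on a few stringy wells first. If they don't thin, suspect polyglutamate or polysaccharide, which some Bacillus strains make. In that case, dilute two- to threefold in low-salt buffer before spinning, provided your electrophoresis signal allows it. Harvesting earlier helps with either cause, and reduces the background from lysed cells.

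If you still see cells, spin the clarified supernatant through a 0.45 µm filter plate stacked on a receiver, at about 1,500 g for five minutes, which avoids vacuum foaming. Choose PES or low-binding PVDF, since some xylanases bind cellulose.

Run a nuclease-only blank on the electrophoresis, because DNase I is close to your product in size and could inflate its peak.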